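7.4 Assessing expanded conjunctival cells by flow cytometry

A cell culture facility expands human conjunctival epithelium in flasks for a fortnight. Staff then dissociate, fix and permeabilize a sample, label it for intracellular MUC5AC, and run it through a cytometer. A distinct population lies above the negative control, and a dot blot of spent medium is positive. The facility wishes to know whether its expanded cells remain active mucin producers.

Most workers would begin by reporting the percentage of positive events. A cytometer, however, detects antibody binding regardless of the protein's age or size. Cultured cells may label and release mucin when MUC5AC transcripts are no longer detectable and the full-size molecule is scarce.

The remedy is to follow production from the starting tissue. Reserve freshly isolated epithelium from the same donor, then sample parallel flasks after one and two weeks. Determine MUC5AC mRNA by RT-qPCR. When efficiencies are close to 100%, the surviving fraction is 2^−ΔΔCq, where ΔΔCq is the cultured minus the fresh value of target Cq less mean reference Cq. Immunoblot reduced extracts and quantify the smear at approximately 500 kDa and higher, disregarding smaller bands. Finally, measure mucin in cells and in equally timed medium collections, each per unit of cell protein.

An active culture keeps quantifiable message and a clear smear, and sustains all four readings through the second week. A properly controlled negative PCR overrides a positive gate. Acceptable losses have not been validated and must be established locally from replicate flasks and pilot donors.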